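A fluid modeller would naturally assume that drawing a flask's wall a fraction of a millimetre out of place causes an equally small error. But a slight kink above the rounded base can lower the simulated crest of shaken liquid by many millimetres, probably because flow across the join is disturbed.

A cell biologist might likewise assume that any probe unloads a nucleus as it retracts. Yet a membrane tension signal that steadies or falls after a cylinder leaves can increase after a pyramid leaves, possibly through membrane dragging. Each assumption underrates the exact geometry of contact.

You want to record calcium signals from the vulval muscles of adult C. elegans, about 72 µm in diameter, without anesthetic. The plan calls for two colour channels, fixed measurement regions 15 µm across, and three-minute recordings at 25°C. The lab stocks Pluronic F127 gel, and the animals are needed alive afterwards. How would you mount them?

Start by finding the contact, remembering that these cases share no single mechanism.

| System | Contact detail | Possible misreading |
|---|---|---|
| Flask | Smoothness of the join | Low crest blamed on wetting |
| Nucleus | Tip shape | Fresh stress taken for slow recovery |
| Worm | Closeness of the glass | Movement taken for a calcium change |

A muscle can leave its region within five seconds, since adults travel about 120 µm in that time in uncompressed gel, and 24 µm even with 40 µm spacers.

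What needs controlling here is spacing, and the analogy cannot supply the value. In practice, movement of 1–2 µm requires pressing adults to half their diameter or a little below. Put 30 µm polystyrene beads in 30% w/v F127 at 4°C, and lower the coverslip onto one bead layer within two minutes. Your three-minute session should allow good recovery, though effects on neuronal function are untested. Findings vary from lab to lab, so track the vulva in several animals before fixing your regions, and register any remaining drift.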